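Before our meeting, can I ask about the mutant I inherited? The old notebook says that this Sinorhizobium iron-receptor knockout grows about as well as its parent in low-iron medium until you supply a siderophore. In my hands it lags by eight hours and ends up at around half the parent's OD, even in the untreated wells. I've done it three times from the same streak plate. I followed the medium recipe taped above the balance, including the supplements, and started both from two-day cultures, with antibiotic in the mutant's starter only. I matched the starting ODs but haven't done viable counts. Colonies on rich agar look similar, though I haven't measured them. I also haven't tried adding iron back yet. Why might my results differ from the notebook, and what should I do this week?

My first suspect is the starters. Antibiotic can stress even a resistant strain, and two-day cultures at equal OD may contain very different numbers of live cells. That explains the lag better than the halved yield, so there may be a second cause.

The next candidate is the medium. The taped recipe may differ from the notebook's, and a supplement such as yeast extract or casamino acids could supply an iron complex that only the parent can use. Also check whether the parent makes its own siderophore, which could lock iron away from a receptor mutant. Finally, three runs from one streak could all reflect one bad clone.

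This week, restreak both from the freezer, confirm the knockout by PCR, and compare the recipes. Grow three colonies each to mid-log without antibiotic, wash twice, inoculate at OD 0.02, and do viable counts. Include a mutant starter prepared your old way. Test low iron, about 40 µM ferric chloride, and your siderophore, plus medium without any undefined supplements, keeping the biotin.

If fresh starters close the gap, keep that protocol. If only iron closes it, the defect is iron-specific, so see whether dropping supplements helps and test the parent's supernatant with CAS reagent. If it persists with iron, suspect a secondary mutation or polar effect, and complement or retransduce the knockout. Bring the existing curves and both recipes to the meeting.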